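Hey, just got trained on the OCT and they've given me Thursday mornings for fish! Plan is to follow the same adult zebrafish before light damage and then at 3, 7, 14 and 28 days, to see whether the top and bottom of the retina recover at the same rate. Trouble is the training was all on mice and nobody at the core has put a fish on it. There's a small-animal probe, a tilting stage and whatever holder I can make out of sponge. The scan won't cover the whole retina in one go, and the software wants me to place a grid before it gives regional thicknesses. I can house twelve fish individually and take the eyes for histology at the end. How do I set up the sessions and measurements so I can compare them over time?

I'd anchor every scan on the optic nerve head and compare each region with its own baseline. The zebrafish nerve sits ventral of centre, though, so divide top from bottom at the midpoint of the retinal arc, or central damage will count as dorsal. Practise on spare fish first, and section a few to estimate the nerve-to-midpoint offset.

1. Scan baselines a week ahead. Damage starting on a Thursday gives you days 7, 14 and 28, but day 3 falls on Sunday, so book that separately.
2. Damage nine fish and keep three as controls.
3. Anaesthetise in buffered tricaine, about 160 mg/L, and lay the fish in a slit in weighted sponge, with gills and eye just submerged. Aim for under five minutes, watching gill movement.
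4. Always use the same eye and orientation. Adjust focus and reference arm, level the retina, and confirm which image direction is dorsal.
5. Take a volume centred on the nerve head, then overlapping dorsal and ventral volumes, tilting farther dorsally.
6. Centre the grid on the estimated midpoint, but check the layer boundaries, since mouse segmentation often fails. Otherwise, measure outer retinal and total thickness in Fiji, say 200 and 400 µm either side. Mouse lateral calibration won't hold, so treat distances as nominal and keep settings fixed.
7. Remount and rescan at baseline to establish repeatability.
8. Mark dorsal when collecting eyes, section through the nerve head, and check each midpoint.

Initial damage is usually uneven, so compare recovery relative to each region's initial loss, paired within fish.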